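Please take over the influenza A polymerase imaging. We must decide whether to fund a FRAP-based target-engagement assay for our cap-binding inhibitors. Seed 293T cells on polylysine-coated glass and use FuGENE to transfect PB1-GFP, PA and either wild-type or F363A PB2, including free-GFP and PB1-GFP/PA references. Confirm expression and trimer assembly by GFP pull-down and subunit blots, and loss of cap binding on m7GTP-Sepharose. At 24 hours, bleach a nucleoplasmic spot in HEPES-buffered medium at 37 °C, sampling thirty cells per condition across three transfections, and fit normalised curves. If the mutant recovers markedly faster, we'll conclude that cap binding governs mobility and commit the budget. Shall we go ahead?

The funding decision depends on whether occupying the cap pocket changes polymerase mobility, so we need to ask what else could speed recovery. GFP could hinder assembly, but both trimers carry the same tag, and the pull-down and PB1-GFP/PA reference should expose a gross defect. FuGENE can stress cells, and illuminated HEPES medium can generate peroxide, but those exposures are shared, and free GFP offers a check on general mobility. Polylysine is unlikely to affect one nuclear trimer selectively.

The mutation is harder to dismiss. We intend F363A to remove cap binding, but replacing a large aromatic residue with alanine also removes hydrophobic packing. That could loosen the domain or shift the trimer's conformation. Polymerase mobility depends substantially on association with slow nuclear partners, particularly RNA polymerase II, which it binds through protein contacts outside the cap pocket. A distorted mutant could lose those contacts and move faster while still assembling and failing to bind m7GTP-Sepharose. Every planned check would then pass despite our explanation being wrong.

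We are also supplying no viral RNA. Promoter binding favours the conformation competent for cap snatching, so we cannot assume that caps are what restrain this RNA-free trimer. An inhibitor could fill the pocket, leave the protein contacts intact and produce no FRAP shift. Because we ultimately want to detect compound binding, we can test that directly with little extra work.

I would run the experiment with one addition before committing the budget: treat wild-type trimer with a validated, cell-active cap-binding inhibitor, such as pimodivir, across a concentration range against vehicle, using the existing mutant and references as specificity controls. We should fund the assay only if wild-type recovery shifts specifically at plausible concentrations. I am fairly confident that the mutant alone carries a substantial risk of misleading us, although the assay itself may still work.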